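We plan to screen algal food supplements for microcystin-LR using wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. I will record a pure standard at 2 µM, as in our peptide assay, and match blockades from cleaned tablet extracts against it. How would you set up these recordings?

Run the standard at 50 nM, which gives clear, long blockades. At 2 µM, MC-LR produces two-level blockades that often fail to return to open current, leaving you a poor reference for matching. Read the raw trace before adding more. If events are sparse but clean and clear promptly, try recording longer.

Your tablet extracts are unknown samples, so record each before and after dilution at the same voltage and salt. If dilution reduces the fraction of stepped or uncleared events, use the diluted extract. If both recordings show single-level events that clear, keep the original concentration.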